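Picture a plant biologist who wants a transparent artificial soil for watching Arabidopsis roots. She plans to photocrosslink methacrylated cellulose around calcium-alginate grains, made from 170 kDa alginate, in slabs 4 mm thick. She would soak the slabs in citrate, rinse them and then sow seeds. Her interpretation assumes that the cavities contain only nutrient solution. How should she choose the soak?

Watching loose grains dissolve won't tell her. That takes under 20 minutes, yet small gelatin methacryloyl discs retain this alginate after two days in citrate. Heat-shortened 16 kDa alginate clears from those discs in 48 hours by fluorescence. Labs report differing outcomes, and cellulose remains an open question, but similar retention would contaminate her cavities.

She should cast full-size slabs with fluorescent alginate, confirm that they outshine alginate-free blanks, soak both and reimage their centers identically. If they match, she sows. Otherwise, she tries shortened alginate and switches if it clears.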